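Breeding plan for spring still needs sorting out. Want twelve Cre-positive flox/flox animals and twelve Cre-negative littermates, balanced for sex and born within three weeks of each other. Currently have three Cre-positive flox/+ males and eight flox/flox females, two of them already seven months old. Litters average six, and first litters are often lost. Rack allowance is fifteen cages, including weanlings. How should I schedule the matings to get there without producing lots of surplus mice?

I'd breed Cre-positive flox/flox sires first, provided they're healthy and fertile. Your current cross gives only 25% of each wanted genotype, so even eight surviving litters would barely average twelve each.

1. Now, set up three trios with the six younger females, which also gets their first litters over with.
2. Keep three or four Cre-positive flox/flox sons and some Cre-negative flox/flox daughters as replacements.
3. About three months in, mate those sons to seven or eight females, preferably proven, within one week. Expect about 36 surviving pups, all usable genotypes.
4. Genotype before weaning, checking for germline deletion. Four breeding cages plus eight weanling cages will fit.

If time or fertility rules this out, run the current cross twice and analyze the cohorts as blocks.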